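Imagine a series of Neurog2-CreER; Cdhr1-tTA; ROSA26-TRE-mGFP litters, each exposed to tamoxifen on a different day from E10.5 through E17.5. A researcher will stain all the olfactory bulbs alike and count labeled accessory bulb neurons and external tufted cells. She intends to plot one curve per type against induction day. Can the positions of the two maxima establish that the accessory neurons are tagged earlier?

Every reporter count is the number of cells tagged multiplied by the fraction that can be seen. For cell type c and induction day t, write

observed(c, t) = tagged(c, t) × v(c),

where v is that type's visibility with the chosen reporter, approximated as constant across days.

If v is near zero, an empty field says little about tagging. This is the trouble with mitral cells in TRE-tdTomato-sypGFP mice, and it is why excluding a cell type requires a reporter shown to display it.

Now divide a measurable curve by its own maximum:

observed(c, t) / max observed(c) = tagged(c, t) / max tagged(c).

Visibility cancels, so it changes a curve's height without moving its peak. The mGFP reporter does yield lower counts of both her cell types than tdTomato, perhaps because bright fibers mask cell bodies. Both remain countable, however, and the two reporters give the same birth order.

Her question concerns only peak position. She should use the existing cross and read the order directly from her curves.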